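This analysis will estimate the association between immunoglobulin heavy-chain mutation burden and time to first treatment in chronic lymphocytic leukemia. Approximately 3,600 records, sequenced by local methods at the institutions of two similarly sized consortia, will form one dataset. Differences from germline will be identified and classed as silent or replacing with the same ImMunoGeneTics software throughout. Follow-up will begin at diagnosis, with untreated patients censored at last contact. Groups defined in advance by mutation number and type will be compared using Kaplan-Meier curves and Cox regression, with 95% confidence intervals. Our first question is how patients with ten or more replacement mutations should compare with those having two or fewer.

Let's first translate these counts into the familiar scale. The heavy-chain variable segment is roughly 290 nucleotides long, so the conventional 2% boundary falls at about six changes. Ten replacements put us above 3% before we add any silent changes, which is firmly mutated disease. With two or fewer replacements and perhaps a silent change or two, we are almost always in unmutated disease. Those clones tend to signal more actively through the B-cell receptor, proliferate faster and carry more adverse genetic lesions.

Now we should ask whether pooling locally generated sequences could distort the comparison. Primers within the first framework region miss part of the gene, whereas leader primers capture all of it, and shared software cannot recover unread bases. However, moving someone between our groups takes a discrepancy of at least eight replacements. Shorter reads or occasional base-calling errors would typically shift the count by roughly one or two. That moves borderline patients into or out of the middle range but hardly ever swaps the extremes. The consortia might also differ in referral patterns or treatment timing, but both groups will be represented in each, and stratifying the Cox model by consortium handles that baseline difference.

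We can also consider biological exceptions, chiefly stereotyped subset 2, which uses IGHV3-21 and can behave aggressively despite being mutated. It makes up only a few percent of patients, so it could narrow the gap slightly but could not erase it.

We should therefore expect patients with ten or more replacement mutations to remain untreated substantially longer. Their Kaplan-Meier curve should lie well above the other, with a hazard ratio of roughly 0.2 to 0.4 and a confidence interval clearly below one. As rough estimates, median time to treatment should be a decade or more, or not reached, against two to four years with two or fewer replacements.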